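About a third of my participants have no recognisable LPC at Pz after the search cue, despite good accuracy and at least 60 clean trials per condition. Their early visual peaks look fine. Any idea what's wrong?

Quite possibly nothing. The LPC often has no distinct peak in individuals, and it can stay below zero when it overlaps negative activity, such as the N400 to pictures or words, or the CNV before a predictable search array. With 60 clean trials and normal visual peaks, noise and trigger problems are unlikely.

The quickest check is to average those participants together and compare their midline waveforms and 400 to 800 ms scalp maps with everyone else's. I'd consider these causes in order:

- Normal variation is likeliest. If the positivity is later, centred on CPz or POz, or riding on a negative slope, use mean amplitude over a centroparietal cluster, with the same sites and window for everyone.
- The reference may be subtracting it. An average reference shrinks broad components, especially with few channels, and a bad mastoid affects every site. Inspect both mastoids, then re-reference to their average.
- A high-pass filter of about 0.5 Hz or above can flatten the LPC while sparing early peaks. Refilter the raw continuous data at 0.1 Hz.
- Cleaning may have removed it. Compare averages before and after ICA, and restore any rejected parietal components that look neural. If only Pz looks odd, check its raw signal and interpolate it if faulty.
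- The baseline may contain activity from the previous response. Plot a full second before the cue, and if it slopes, try baseline regression and lengthen the intertrial interval in future.

If those checks are clean, keep everyone and carry on, since excluding people for lacking a visible LPC would bias your results. Someone who goes from −4 to −1 µV between conditions shows the same effect as someone who goes from +3 to +6 µV. Take your window from previous work or the grand average collapsed across conditions, and end it before the array appears.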